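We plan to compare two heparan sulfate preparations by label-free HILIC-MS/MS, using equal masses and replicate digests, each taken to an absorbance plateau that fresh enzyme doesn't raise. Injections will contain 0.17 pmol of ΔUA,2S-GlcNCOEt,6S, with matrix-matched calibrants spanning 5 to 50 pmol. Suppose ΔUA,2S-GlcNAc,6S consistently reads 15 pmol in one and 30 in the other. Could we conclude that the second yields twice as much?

Unfinished digestion would be most people's objection, but your fresh-enzyme endpoint answers it. I also notice that you're measuring against a near copy of the analyte. Background from such a standard holds steady as samples get smaller, and can end up swamping them. Yours can push this disaccharide's floor to around 0.25 pmol, about ten times what suffices for the others, perhaps through an impurity.

That requires the analyte to be scarce relative to the spike. Your lower reading is nearly ninety times the whole addition, so even a badly contaminated standard couldn't appreciably move it.

Yes, you could conclude that the yield is about double. Use your normal calibration and report the ratio with its replicate uncertainty.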